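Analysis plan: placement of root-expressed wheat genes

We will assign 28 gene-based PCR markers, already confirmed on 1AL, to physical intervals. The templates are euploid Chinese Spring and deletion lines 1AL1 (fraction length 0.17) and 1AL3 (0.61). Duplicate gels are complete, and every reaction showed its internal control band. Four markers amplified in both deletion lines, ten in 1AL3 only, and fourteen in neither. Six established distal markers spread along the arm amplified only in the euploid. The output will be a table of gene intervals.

The usual rule reads a band as proximal to the breakpoint, and it fails if a line keeps supposedly deleted sequence somewhere in its genome. That is a concern with 1AL6, which retains some distal markers. Our lines, however, are 1AL1 and 1AL3, their losses are nested, and both lack all six distal controls. We will therefore score in the ordinary way. The four markers present in both lines go to centromere–0.17, the ten present only in 1AL3 go to 0.17–0.61, and the fourteen absent from both go to 0.61–1.00.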